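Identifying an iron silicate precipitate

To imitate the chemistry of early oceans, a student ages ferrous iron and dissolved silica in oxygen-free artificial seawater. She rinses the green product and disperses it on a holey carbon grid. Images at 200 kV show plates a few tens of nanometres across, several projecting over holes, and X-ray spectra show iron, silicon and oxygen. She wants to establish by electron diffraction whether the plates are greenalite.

The right exposure depends on what else lies in the beam path. When greenalite is enclosed in quartz, as in chert, the host dominates the pattern and adds double-diffraction spots that subtraction cannot remove. One then irradiates at 200–300 kV until the quartz, which amorphizes faster, stops giving spots.

These plates, however, lie loose on a grid, and those over holes have only vacuum above and below. There are no host reflections to erase, and extra irradiation would only risk damage. Ordinary low-dose diffraction is correct.

Calibrate the camera length against a standard, search with a weak beam, and place the selected-area aperture around an isolated plate seen edge-on. Choose a camera length and beamstop position that reveal spots 0.43 nm⁻¹ apart. Record promptly and blank the beam between exposures.

Measure spacings and angles on several plates. Assign greenalite when the 7.2 Å basal spacing is accompanied by a superlattice of roughly 23 Å, since the basal spacing alone also fits related layer silicates. Check that the X-ray spectra agree.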